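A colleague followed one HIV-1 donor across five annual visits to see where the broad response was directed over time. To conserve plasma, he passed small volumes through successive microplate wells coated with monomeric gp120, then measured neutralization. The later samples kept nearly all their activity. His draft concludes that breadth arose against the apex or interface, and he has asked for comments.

The draft dismisses the N332 supersite without testing it. Broad plasmas directed there can survive monomer adsorption, perhaps as often as one time in two, and coated wells share that limitation. Before naming a target, he should assay every visit, depleted or not, against single and double supersite glycan knockouts and their parents. Reproducible titer losses in four or more virus backgrounds would indicate N332 dependence despite the plate results. Because findings differ between groups, he should show both measurements for each visit and check whether they agree in this donor.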